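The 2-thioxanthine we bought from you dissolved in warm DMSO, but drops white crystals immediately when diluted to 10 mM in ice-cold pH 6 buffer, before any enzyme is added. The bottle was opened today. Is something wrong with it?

Probably not. Dissolving in warm DMSO and then crystallising in cold buffer is what you would expect from good material above its solubility limit. 2-Thioxanthine is poorly soluble in water, and 10 mM is very likely too high at pH 6, where much of it is uncharged. Chilling lowers the limit further.

For your next attempt, make sure the stock is completely clear, then add it to buffer at room or assay temperature while mixing rapidly. I would start at 100 µM or below, which a 10 mM DMSO stock gives you at 1% DMSO. Make any serial dilutions in DMSO and add each directly to the assay buffer, avoiding a concentrated aqueous intermediate. Keep the final DMSO the same in every sample, including controls.

To find your working limit, prepare a series from about 10 µM to 1 mM without enzyme and leave it for the length of the assay. Spin the tubes, look for pellets and measure the UV absorbance of suitably diluted supernatants against a matched DMSO blank. Stay below the point where absorbance stops rising in proportion. Don't use the mixture that has already precipitated, since its dissolved concentration is unknown.

If you need more in solution, raising the pH to 8 or above should help, provided your enzyme tolerates it. A fresh stock in dilute NaOH is an alternative to DMSO, although it can still precipitate on returning to pH 6. If you need a large excess at pH 6, as for a crystal soak, use a saturated solution with as much DMSO as the protein accepts.

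If your enzyme is Fpg or a related zinc-finger glycosylase, a fresh or DMSO-free stock may not inhibit it, because the active species is a disulfide that can form in DMSO and oxidises the finger. In that case, check stocks for disulfide by LC-MS, and reserve excess TCEP for a control, since it prevents this inhibition.

If the compound precipitates even at around 10 µM at room temperature, send us the lot number, buffer composition and stock concentration so that we can look into it.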